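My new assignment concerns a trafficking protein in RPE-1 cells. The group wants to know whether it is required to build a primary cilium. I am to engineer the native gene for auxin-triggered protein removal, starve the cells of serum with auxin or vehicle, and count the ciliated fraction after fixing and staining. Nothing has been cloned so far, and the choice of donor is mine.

An induced-versus-vehicle comparison measures only the function that survived tagging. If adding GFP leaves too little activity for building cilia, both samples will look depleted, even though degradation works and other phenotypes respond. My donor will therefore add just a linker, a minimal degron and HA. I will enrich with a separately expressed resistance marker, genotype clones and immunoblot for HA loss. Small tags are not proven safe, so I will also count cilia in the parent, with and without auxin, across three biological replicates. I want 1 − (tagged vehicle/untreated parent) near zero.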